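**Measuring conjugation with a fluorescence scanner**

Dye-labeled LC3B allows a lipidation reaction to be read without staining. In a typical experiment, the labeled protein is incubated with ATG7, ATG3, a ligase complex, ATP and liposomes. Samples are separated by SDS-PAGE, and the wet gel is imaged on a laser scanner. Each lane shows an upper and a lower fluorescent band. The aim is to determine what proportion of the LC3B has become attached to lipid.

Pellet the liposomes before denaturing the sample, using roughly 180,000 × g for 30 minutes, and scan equal proportions of pellet and supernatant. Divide the lower pellet band by the total LC3B fluorescence in both lanes to obtain the fraction lipidated.

An unfractionated lane can overstate this fraction because ATG7 also makes soluble AMPylated LC3B, which carries the same dye and can migrate with the product. Include a reaction lacking ATG3, whose lower band, if present, should stay in the supernatant. Leaving out ATP suppresses both species and cannot expose the error.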